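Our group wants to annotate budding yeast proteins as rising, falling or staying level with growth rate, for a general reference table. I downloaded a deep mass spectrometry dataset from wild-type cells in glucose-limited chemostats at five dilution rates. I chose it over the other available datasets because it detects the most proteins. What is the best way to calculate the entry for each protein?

Bring back the datasets you passed over. Deep coverage does not make five-point slopes dependable, and your table would record glucose-specific regulation and one laboratory's errors as general behavior. Many proteins labeled as rising could fall elsewhere.

Use every steady-state, wild-type series with three or more conditions and at least a twofold spread in growth rate. After converting to copy fractions under common gene names, fit ln(fraction) against growth rate within each series, which keeps laboratory offsets out of the slopes. Give each slope k the weight w = 1/SE², where SE is its standard error, and enter Σwk/Σw for proteins covered by most series. Watch for short series that earn huge weights by chance. List sign agreement beside each entry, since conflicts may reflect either noise or real regulation.

How many conditions yeast needs is uncertain, so test it. Recalculate the table from about 100 random condition subsets at several sizes, tracking its correlation with a fixed feature such as ribosome membership. Continued strengthening at full size suggests that noise still blurs the entries.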